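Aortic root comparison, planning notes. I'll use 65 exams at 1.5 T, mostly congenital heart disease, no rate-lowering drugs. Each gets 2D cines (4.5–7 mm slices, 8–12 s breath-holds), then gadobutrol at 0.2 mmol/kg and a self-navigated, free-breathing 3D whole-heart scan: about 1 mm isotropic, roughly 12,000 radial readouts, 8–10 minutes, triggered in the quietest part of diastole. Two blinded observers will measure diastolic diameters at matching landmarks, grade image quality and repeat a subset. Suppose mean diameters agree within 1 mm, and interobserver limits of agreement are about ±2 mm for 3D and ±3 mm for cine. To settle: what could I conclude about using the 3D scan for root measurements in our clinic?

A root diameter is read from the boundary between bright blood and the vessel wall, so the main concern is anything that smears that boundary over 8–10 minutes. Self-navigation corrects mainly head-to-foot respiratory displacement, and faster or irregular heart rates shorten the quiet diastolic window. Some residual blur is therefore likely. To undermine the scan, though, it would have to shift the apparent edge or make it harder to place than on cine, which has its own partial-volume and plane-positioning errors from 4.5–7 mm slices. The root is large, radial sampling tolerates motion fairly well, and gadobutrol strengthens the edge.

If motion had made the 3D images inadequate, the expected signs would be wider disagreement between observers, a systematic diameter offset, or both. The supposed results show neither. Both observers could agree on an equally blurred edge, but a substantial shared bias should then appear against cine. Motion may spoil occasional exams, which the quality grades should identify, but it is not the dominant error here.

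A second concern is that close means can conceal individual differences, especially in asymmetric or bicuspid roots, where a fixed cine plane may miss the widest dimension. This matters when switching methods during follow-up, and can be sized from the paired differences already being collected. It does not count against 3D, which can be reformatted perpendicular to the root.

The reasonable conclusion is that the contrast-enhanced 3D scan is suitable for diastolic root measurements in this clinic's population without rate-lowering drugs. It agrees with cine on average, and its interobserver reproducibility is at least as good and probably better, at about ±2 versus ±3 mm. Serial measurements should keep the same method and edge convention, with changes of about 2 mm or less treated as within reading variation and cine retained for poor-quality scans.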